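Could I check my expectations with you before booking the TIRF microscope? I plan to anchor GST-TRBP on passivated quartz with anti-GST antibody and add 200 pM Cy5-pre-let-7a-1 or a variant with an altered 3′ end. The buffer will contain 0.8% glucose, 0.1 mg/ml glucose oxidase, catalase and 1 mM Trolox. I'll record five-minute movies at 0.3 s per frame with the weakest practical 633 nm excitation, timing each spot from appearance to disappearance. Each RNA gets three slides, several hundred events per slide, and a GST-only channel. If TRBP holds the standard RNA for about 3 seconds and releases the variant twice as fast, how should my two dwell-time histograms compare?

I first ask whether a vanishing spot means release or Cy5 bleaching. Both RNAs carry the same dye, but bleaching adds to each dissociation rate, so it compresses their ratio instead of cancelling. Pulling twofold down to 1.5-fold would require a bleaching lifetime of about 3 seconds. With weak excitation, oxygen scavenging and Trolox, I would roughly expect a minute or more. At 60 seconds, the dwell times become 2.86 and 1.46 seconds, still a ratio of 1.95.

The frame time also treats the RNAs unequally, since about 18% of variant events last less than one frame, against 10% for the standard. However, losing the shortest events leaves an exponential's slope unchanged, and lifetimes of five and ten frames are both resolvable.

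I therefore expect two roughly exponential histograms, with the variant's falling about twice as steeply. The time constants should be near 3 and 1.5 seconds, corresponding to off-rates of about 0.33 and 0.67 per second. About 37% of standard events should outlast 3 seconds, against 14% for the variant. I would fit both above the same two-frame cutoff and go ahead with the booking.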